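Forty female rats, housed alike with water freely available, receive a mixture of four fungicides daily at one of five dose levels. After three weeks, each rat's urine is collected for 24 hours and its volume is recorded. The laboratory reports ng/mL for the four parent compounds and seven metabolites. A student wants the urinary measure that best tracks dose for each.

**Will multiplying concentration by volume improve the fits?**

It may worsen most of them. Uniform housing and full-day collection probably average out much of the dilution already, while incomplete collection adds volume error.

**Are polar metabolites an exception?**

They may gain a few hundredths in R², or lose. Absorption, metabolism and assay recovery still scatter them.

**What should the student do?**

Evidence is limited, so fit both measures against dose for each analyte. Bootstrap rats within dose groups, and keep concentration unless the interval for the R² difference convincingly favors amount.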